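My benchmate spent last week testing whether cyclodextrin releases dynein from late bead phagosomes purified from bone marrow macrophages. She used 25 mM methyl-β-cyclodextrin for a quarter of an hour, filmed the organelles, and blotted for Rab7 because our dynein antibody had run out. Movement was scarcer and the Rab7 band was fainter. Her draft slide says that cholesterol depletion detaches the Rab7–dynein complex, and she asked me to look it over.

Neither observation measures dynein. A motor can outstay its recruiter: expect roughly half of Rab7 and flotillin to go, with dynein remaining in a less clustered state. Movement can then suffer with no detachment. Labs disagree on this, and primary cells may differ, so she needs the antibody.

She should run a filipin-verified dose series, load by OD600 calibrated with beads, and quantify each protein alone on unsaturated blots. Dividing by Rab7 would replace one error with another, because unchanged dynein over halved Rab7 looks like a twofold rise.

Blind confocal tracing of 20 or more rims per condition should follow. Constant mean intensity supports retention, and a lower standard deviation suggests spreading.

She should then compare motile fraction, speed and trap time above half-maximal load at equivalent stall forces, with treated motor-coated beads controlling for inhibition. Rarer movement and shorter stalls at unchanged speed indicate impaired teamwork. Blaming dispersal also requires a treatment such as purified lipophosphoglycan, shown to keep cholesterol, Rab7 and dynein. For now, the slide should say only that Rab7 and movement fell.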